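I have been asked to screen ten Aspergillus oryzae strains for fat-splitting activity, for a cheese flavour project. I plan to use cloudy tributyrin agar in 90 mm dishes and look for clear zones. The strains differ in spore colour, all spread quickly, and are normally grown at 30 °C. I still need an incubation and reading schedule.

What I can measure is only the clearing that lies outside a moving edge. Anything that travels as fast as its own effect keeps that effect out of sight. My quickest strains could therefore sit on top of their zones and be discarded as negatives, while very young colonies might not have released enough enzyme to show.

This happens with the same fungus's protease halos, and there the cure is cold, which stops growth but allows slow digestion. I don't know that its lipases work well enough at 4 °C, so that needs testing.

I'll give pilot plates three days at 30 °C, ink the edges, then photograph them through seven days at 4 °C, bagged. I want stationary colonies, clearing beyond a known producer, and blanks that stay cloudy. If I get all three, I'll fix that schedule for all ten strains.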